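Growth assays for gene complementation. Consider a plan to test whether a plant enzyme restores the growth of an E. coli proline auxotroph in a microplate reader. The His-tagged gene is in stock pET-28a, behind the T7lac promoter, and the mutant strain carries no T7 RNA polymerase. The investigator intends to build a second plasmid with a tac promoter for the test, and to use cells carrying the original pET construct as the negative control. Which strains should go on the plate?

A T7lac promoter in a host without T7 polymerase does not guarantee an absence of protein. In E. coli U65, a modified pRSFDuet-1 makes the transcription factor RutR at above-native levels that depend on IPTG. Whether stock pET vectors behave similarly with other hosts and proteins is unsettled. If this one does, the intended negative control could grow and obscure a real rescue, and the second plasmid could be unnecessary.

Before cloning, grow the pET strain with proline at 0, 3, 10, 100 and 1000 µM IPTG. Harvest at OD600 0.6 and immunoblot for the tag beside an empty-vector strain, normalizing to total protein. A graded and sufficient signal justifies using the existing plasmid for the test. A flat signal does so only if that level is suitable. If the protein is absent, too scarce, or excessive without inducer, build the tac construct. Any enzyme variants must be blotted and compared at similar abundance.

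In every case, use the empty vector as the negative control, at each IPTG dose on the plate.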